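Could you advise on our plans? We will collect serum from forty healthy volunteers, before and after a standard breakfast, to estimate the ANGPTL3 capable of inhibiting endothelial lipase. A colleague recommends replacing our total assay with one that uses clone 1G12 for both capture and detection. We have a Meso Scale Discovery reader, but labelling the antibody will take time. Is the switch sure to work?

Yes, for measuring trimers in healthy serum, fasted or fed, this assay works. Without it, your readings will be far above the trimer concentration, because total assays also count full-length monomer, serum's most abundant form. Mutants that cannot trimerise lose most or all inhibition, so that monomer probably contributes little.

Here is the plan I would follow:

1. Load streptavidin plates with biotinylated 1G12 and detect with ruthenium-labelled 1G12. Monomer is largely silent because capture takes its sole binding site.
2. Use verified trimer for standards, and time the breakfast draws consistently.
3. Run ANGPTL3/8 separately at both times, as it is a comparably effective inhibitor.
4. Should you switch clones, fractionate serum by size after separate wild-type trimer and L124A monomer spikes. Total signal should rise in different peaks, and same-antibody signal clearly only with wild type.

What I cannot promise is that these concentrations predict lipase inhibition in your volunteers' bodies, as that has not been validated. Go ahead with the labelling, and present the results as serum trimer and ANGPTL3/8 concentrations.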